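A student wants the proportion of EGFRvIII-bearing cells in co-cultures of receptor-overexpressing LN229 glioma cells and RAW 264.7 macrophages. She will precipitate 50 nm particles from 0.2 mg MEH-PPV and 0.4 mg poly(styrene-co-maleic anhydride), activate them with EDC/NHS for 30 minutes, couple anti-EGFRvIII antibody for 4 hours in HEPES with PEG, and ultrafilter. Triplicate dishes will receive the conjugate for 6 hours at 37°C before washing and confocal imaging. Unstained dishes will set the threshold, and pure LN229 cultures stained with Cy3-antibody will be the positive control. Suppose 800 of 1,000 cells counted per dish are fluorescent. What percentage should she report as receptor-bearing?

I first need to know whether a cell could become fluorescent without the receptor. A 50 nm particle weighs roughly 7 × 10⁻¹⁷ g, so 0.6 mg of polymer gives about 10¹³ particles. Even 1% of that batch over a million cells supplies about 100,000 per cell. They diffuse roughly half a millimetre in six hours, so neither supply nor delivery is likely to be limiting.

Each particle contains tens of thousands of fluorescent polymer repeat units, so I estimate that tens to hundreds could lift a cell above an unstained threshold. That is only about 0.1% of its share. Antibody binding takes place over minutes to an hour, while RAW 264.7 macrophages keep engulfing material for all six hours at 37°C. Their scavenger receptors recognise carboxylated surfaces, and their Fc receptors can bind the attached IgG. PEG in the buffer will not prevent this, and washing cannot remove internalised particles. I therefore expect most macrophages to glow.

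Her controls miss this, since unstained dishes measure only autofluorescence and Cy3-stained LN229 cells only confirm receptor expression.

She should not report a receptor-bearing percentage from these data. The 80% describes particle-associated cells and probably overestimates it, by an amount I cannot recover from the counts. I would identify macrophages with CD45 or F4/80, stain for about 30 minutes at 4°C with Fc block, and set the threshold using isotype-conjugated particles and macrophage-only dishes. Cy3-antibody staining of the co-culture itself would provide a direct check.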